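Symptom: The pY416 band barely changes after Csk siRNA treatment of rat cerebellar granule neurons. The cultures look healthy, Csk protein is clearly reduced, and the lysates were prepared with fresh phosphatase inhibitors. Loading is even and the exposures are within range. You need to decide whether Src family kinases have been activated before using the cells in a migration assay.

Possible cause: The response may be confined to the plasma membrane, where Csk normally acts. Kinase elsewhere in the cell probably dilutes it. Neither total-kinase normalization nor Fyn immunoprecipitation removes that contribution.

Remedy: Start again with living cultures. Label their surfaces with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, and quench with glycine. Extract in buffered 1% Triton X-100 with protease and phosphatase inhibitors. Do not use SDS, because recovery depends on the kinases holding on to biotinylated proteins. Set aside some cleared extract as input, bind the rest to streptavidin beads, wash, and elute by boiling in sample buffer. Blot both fractions together, and divide eluate pY416 by input pY416 for each siRNA and control pair.

Interpretation: A stronger eluate band over a steady input points to local activation. Reprobe for total Src and Fyn to see whether more kinase was simply recruited.

Caution: This fix rests on limited work in mouse cortical neurons. Try it on a few granule cultures first, including a no-biotin background sample.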